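A protein built from six subunits can leave a sizing column at the volume expected for four. Compact shape or dissociation makes it read small, and agreement with a published four-subunit structure discourages further questions. The general difficulty is that one measured position can belong to several different things, so identity needs independent evidence.

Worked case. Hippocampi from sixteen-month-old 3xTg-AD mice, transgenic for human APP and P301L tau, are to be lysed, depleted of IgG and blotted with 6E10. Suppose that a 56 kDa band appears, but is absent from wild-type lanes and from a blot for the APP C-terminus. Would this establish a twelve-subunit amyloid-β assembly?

Again a size agrees with an expectation, and any other molecule of that size would inherit the expected name. Twelve amyloid-β peptides fit the band as four subunits fit the column peak. Human tau also runs in this region, however, and would pass all the stated controls. Oligomer could be overestimated by the whole band. Because the alternative is a different protein, the remedy is to test origin rather than refine the mass.

The result would not establish the assembly. Mice with mutant human tau and no human APP can give a roughly 55 kDa band with 6E10, possibly because it binds tau. This rests on a single P301S line, so it must be checked for P301L. Add tau-only lysate, such as JNPL3 or rTg4510, matched for age, region and extraction. Trust a blank lane only if a tau blot shows at least equal expression, and if the band is present, omit it from amyloid-β totals pending identification.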